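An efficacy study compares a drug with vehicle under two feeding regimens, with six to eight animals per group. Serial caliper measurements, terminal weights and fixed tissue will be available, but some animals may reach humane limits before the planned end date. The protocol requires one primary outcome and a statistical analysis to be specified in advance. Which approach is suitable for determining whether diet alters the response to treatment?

For most such studies, use tumor growth rate as the primary outcome, and test the drug by diet by time interaction in a linear mixed model of log tumor volume. This directly asks whether the drug's effect differs between diets, and includes animals removed early.

1. Randomize within each diet by starting volume, and measure blinded two or three times weekly.
2. Fit drug, diet, time and all their interactions, with random intercepts and slopes per animal. Use several cages per group and account for cage, since diet is usually assigned that way.
3. Report the interaction with its 95% confidence interval, tested two-sided at 0.05. Significance on one diet but not the other does not establish a difference.
4. Fix humane limits beforehand and include every measurement through removal, without carrying values forward. The model accommodates removal triggered by recorded tumor size. For removals due to illness, specify a sensitivity analysis.
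5. Keep time to a set volume and histology secondary, checking that tumor composition is similar across groups. Terminal weights are comparable only when collected on the same day.

If earlier data show clearly curved log growth, prespecify a spline for time and compare areas under the fitted curves over a common window.

If you are pairing fish oil with a lipid metabolism inhibitor, fluid and necrosis may preserve size and hide the interaction. Check pilot sections, and if composition differs, make log viable burden primary: the whole-section fraction of non-necrotic cancer cells (pan-keratin positive for carcinomas) times drained weight. Collect all groups together, before humane limits are likely.

Six to eight animals per group will detect only a large interaction, so simulate power from previous data and increase numbers if a modest difference matters.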